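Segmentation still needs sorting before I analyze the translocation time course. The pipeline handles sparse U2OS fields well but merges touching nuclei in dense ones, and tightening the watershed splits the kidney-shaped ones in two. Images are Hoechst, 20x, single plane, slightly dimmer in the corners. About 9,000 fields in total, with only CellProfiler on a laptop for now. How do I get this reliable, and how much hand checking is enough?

I'd switch nuclear detection to StarDist's pretrained fluorescence model, since one watershed setting rarely suits both touching and kidney-shaped nuclei. It runs on a laptop CPU, and CellProfiler can still do the measurements.

1. Set aside about 20 tuning fields spanning densities, time points and treatments.

2. Correct the dim corners. Use CorrectIlluminationCalculate across all images, per plate and channel, with heavy smoothing, then apply by division. Include the reporter channel.

3. Run StarDist through the RunStarDist plugin, or in Fiji and import the label images if installation is awkward. Start with the defaults, and downsample if large nuclei fragment. If deeply indented nuclei still split, try Cellpose, which handles concave shapes better but is slower.

4. Remove border objects, debris and bright, condensed mitotic or dying nuclei. Shrink each nucleus by one or two pixels, and measure cytoplasm in a ring three to five pixels wide, leaving a small gap and excluding neighbors. Take the median background-subtracted nuclear to cytoplasmic ratio per well.

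5. Hand check 20 to 30 fresh fields, weighted toward dense ones, scoring merges, splits and misses in about 50 nuclei each. I'd accept under about 5% errors, provided the rate is similar across treatments and times, since uneven errors can mimic translocation.

6. Time 100 fields, then run overnight batches with the settings frozen. At ten seconds per field, you'd need 25 hours. Save outlines, and skim 50 random overlays plus any with outlying counts or nuclear areas.

If you need to stay within standard CellProfiler, try declumping by Intensity rather than Shape, which tends to cut at the kidney's notch. Set smoothing manually, start the minimum distance between maxima near one nuclear radius, and filter leftover merges by area. Track the excluded fraction in each condition.

Before the full run, compare control time courses from sparse and dense fields. If they agree, further tuning is unlikely to change your conclusions.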